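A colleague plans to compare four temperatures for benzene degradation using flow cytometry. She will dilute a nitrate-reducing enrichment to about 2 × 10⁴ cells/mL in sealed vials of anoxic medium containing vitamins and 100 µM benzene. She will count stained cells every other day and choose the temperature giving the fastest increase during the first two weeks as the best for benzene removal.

The counts could rank the temperatures by growth that has nothing to do with benzene. In one nitrate-reducing enrichment, heavily diluted into vitamin-supplemented medium at 25 °C, cells multiply quickly and nitrite reaches about 0.5 mM before benzene consumption begins. Even a dense culture can have degraded none. Whether this holds at her other temperatures is unproven, so the place to start is a direct check at each one.

She should add a few benzene-free vials per temperature, with identical inoculum and medium, and follow cells and nitrite in both sets. Similar increases should be treated as background. Switching from counts to nitrite alone would leave the same problem in place.

Most importantly, she should measure benzene by gas chromatography in the replicate vials used for nitrate and nitrite. Sampling needs to continue beyond two weeks, because replicates can start weeks apart. She can keep the cytometry as a record of community growth, but she should choose the temperature from the onset and rate of measured benzene loss.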